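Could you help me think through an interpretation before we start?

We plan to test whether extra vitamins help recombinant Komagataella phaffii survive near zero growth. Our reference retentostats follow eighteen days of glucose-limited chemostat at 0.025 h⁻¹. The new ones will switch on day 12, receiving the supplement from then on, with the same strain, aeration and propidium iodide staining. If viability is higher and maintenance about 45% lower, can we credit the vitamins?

Your groups will already have led different lives when the treatment begins. Whatever state cells settle into beforehand can persist through a test, however carefully that test is standardised. People studying the protein p53 meet this when cells raised in high glucose show hardly any peroxide-induced cross-linking, even if exposed in buffer, probably because their earlier diet supports removal of the links.

For you, the earlier difference is six days of chemostat, and it favours the supplemented group. Useless vitamins could therefore look like a success.

At this dilution rate, K. phaffii switched after eighteen days can need nearly twice the maintenance glucose of cultures switched after twelve, and survive less well. Reaching steady state doesn't prevent this. It is unexplained and documented in only one strain, but could account for your entire result. Run new unsupplemented controls alongside the supplemented vessels, confirm steady state, and switch them all at about seven volume changes, which is day 12. Analyse the old references separately, and credit the vitamins only with a difference between the matched runs.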